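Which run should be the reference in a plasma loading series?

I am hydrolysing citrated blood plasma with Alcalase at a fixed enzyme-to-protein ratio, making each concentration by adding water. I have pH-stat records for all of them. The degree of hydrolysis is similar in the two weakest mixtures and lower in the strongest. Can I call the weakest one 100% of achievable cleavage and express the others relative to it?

No, because two dilute runs can agree while both are suppressed. Dialysable components of citrated plasma can take roughly a third off the measured hydrolysis even at 5 g/L. Adding water never changes how much of them accompanies each unit of enzyme, which may explain your plateau. Their concentration also rises with loading, so they can mimic substrate inhibition.

Build your reference by removing them. Set some plasma aside, and put the remainder in tubing with a cutoff around 14 kDa. Dialyse in the cold, renewing the distilled water until its conductivity remains close to the fresh value of about 1 µS/cm. Measure protein again, as its concentration will have shifted, and use that number for every dilution and enzyme dose.

Now digest both preparations at your lowest and highest loadings, at least. The gap shows what dialysis does, and a decline that vanishes should not be blamed on protein concentration. A free amino group assay helps confirm the gap. Evidence across enzymes and plasma sources is thin, so let your own pairs establish its size.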